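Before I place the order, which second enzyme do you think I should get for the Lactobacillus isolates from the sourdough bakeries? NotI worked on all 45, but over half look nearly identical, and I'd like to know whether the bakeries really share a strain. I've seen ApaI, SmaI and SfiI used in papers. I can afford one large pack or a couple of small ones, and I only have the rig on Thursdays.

I'd buy small packs of ApaI and SfiI, because the better cutter depends on your species. ApaI suits low-GC species such as L. sanfranciscensis, while SfiI is usually better for L. plantarum, where ApaI and SmaI give crowded patterns.

1. On the first Thursday, try both on four lookalikes from different bakeries and two clearly different isolates. Digest on Wednesday with 20 to 30 units per slice, remembering that SfiI needs 50 °C. Start at 6 V/cm for 20 hours, with pulses of 1 to 15 seconds.
2. Then use the more discriminating enzyme on the remaining lookalikes, side by side.

Matching with two enzymes is good evidence of a shared strain, though proving recent transfer needs sequencing. Ask whether the bakeries bought or swapped the same starter.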